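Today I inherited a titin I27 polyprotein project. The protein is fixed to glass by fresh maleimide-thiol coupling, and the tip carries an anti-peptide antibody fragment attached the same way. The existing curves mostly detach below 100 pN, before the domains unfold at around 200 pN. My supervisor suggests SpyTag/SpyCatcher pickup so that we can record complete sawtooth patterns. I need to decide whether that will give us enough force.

I should make the switch and leave the anchoring as it is. Covalent pickup ought to raise our detachment forces well past what I27 needs.

When would I expect the opposite? That can happen when the outgoing handle holds to around 2 nN. Repeated pulls with such a handle probably strengthen maleimide anchors by promoting ring hydrolysis, an advantage that a covalent tether lacks on its only pull.

Our antibody releases below 100 pN, far short of the force that breaks even a fresh, ring-closed adduct. The handle sets our present limit, and our forces owe nothing to strengthened anchors. I therefore have no reason to expose the protein to alkali or develop a new coupling.

I will calibrate our usual soft cantilevers and run a small batch first. I will select single tethers with evenly spaced I27 peaks, about 28 nm apart in contour length, and confirm that detachment follows the last unfolding. Then I can collect the full dataset and report unfolding forces with their loading rates.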